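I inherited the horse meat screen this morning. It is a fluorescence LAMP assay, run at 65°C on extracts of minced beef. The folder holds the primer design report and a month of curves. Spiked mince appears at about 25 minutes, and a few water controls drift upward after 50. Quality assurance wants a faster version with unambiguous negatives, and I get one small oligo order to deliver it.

Where would that order do the most good? The report lists F1c and B1c at 21 nt, melting near 65°C. Nudging them by a base would barely explore anything. Stems of 12-17 nt often give better speed or cleaner negatives, and they probably hold because folding within one strand is easier than pairing two. That is where I'll look.

I'll freeze F2, B2, the outers and the loops so that differences can be traced to the stems. Bases come off the 5′ ends, and off both primers at once, since leaving one long may leave background too.

Next I need nearest-neighbor Tm values for just the stem portions. My four levels will be about 57°C at 17 nt, 52°C at 15-16, 47°C at 14 and 40°C at 12. An AT-rich stem can keep extra bases, and I won't fuss over a degree when calculators differ by several. Mostly I want to stay above 45°C, but certain sets need that bottom level. Ten bases would likely cost speed. The old pair goes in only if wells are free.

Before ordering, I'll scrutinize each entire FIP and BIP for dimers, given their length and high concentration.

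Every pair then gets replicate positives and no-template controls for 90 minutes. I can't interpolate, because neither speed nor background moves smoothly. The worst control sets the grade: minimal signal is best, followed by a weak endpoint signal, a rise after 45 minutes, and a rise before 45. Within the top grade reached, I take the fastest, accepting that it may be a couple of bases shorter than the outright fastest. If nothing is clean, I need another target region.

Support for these ranges is thin, my mix may behave differently, and I can't assume sensitivity is preserved. So I'll finish with about 20 negatives and horse DNA diluted into beef extract. Doubtful wells go on a gel, where I expect ladders from real product and usually smears from false product.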